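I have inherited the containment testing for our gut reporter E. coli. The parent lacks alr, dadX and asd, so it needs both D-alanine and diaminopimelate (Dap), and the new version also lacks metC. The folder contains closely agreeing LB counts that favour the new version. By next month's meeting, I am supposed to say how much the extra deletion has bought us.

Both supplements go into the wall, so a cell barely managing without one might burst on LB. Close agreement would never reveal that. I could be missing most D-alanine escapees, and the apparent gain could vanish once they survive.

Above all, then, I need both strains on protective agar beside LB, using the same washed, independent cultures. I'll autoclave 75 g/L brain-heart infusion with 20 g/L agar, then add an equal volume of separately autoclaved 200 g/L sucrose with 10 mM magnesium sulfate.

Viable-count plates get 200 µg/mL D-alanine and 50 µg/mL Dap. Selective plates will omit each and both, because losing metC can increase Dap escape. I'll count at 37°C until nothing new appears and restreak on the originating medium.

For each medium, I'll report confirmed escapees per viable cell and the strain ratio, with intervals. Blank plates get a 95% bound of three over cells plated. Our claim will rest on the higher frequency. Even if the strains tie, gut clearance needs testing before I dismiss the deletion.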